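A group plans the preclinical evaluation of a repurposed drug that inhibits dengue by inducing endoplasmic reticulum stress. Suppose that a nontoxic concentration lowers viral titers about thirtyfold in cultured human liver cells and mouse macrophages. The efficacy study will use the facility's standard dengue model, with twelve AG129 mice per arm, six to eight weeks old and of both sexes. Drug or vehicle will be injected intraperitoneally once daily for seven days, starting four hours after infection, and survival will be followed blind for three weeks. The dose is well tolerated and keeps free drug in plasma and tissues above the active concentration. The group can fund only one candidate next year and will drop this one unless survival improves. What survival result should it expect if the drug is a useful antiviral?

A thirtyfold fall in titer makes me want to predict longer survival, so I should ask what might stop it carrying over. Inadequate exposure is ruled out by the free drug levels, and toxicity by the tolerated dose. Treatment starts early, assessment is blind, and activity in mouse macrophages argues against a human-specific target. Twelve mice per arm should reveal a large benefit, though perhaps not a modest one.

That leaves the way the drug works. It acts on the host, and AG129 mice lack receptors for both type I and type II interferon. Endoplasmic reticulum stress could inhibit dengue directly, by slowing translation or disturbing the membranes on which it replicates. That should still work in these mice. But such stress can also amplify interferon production, and if that is what lowers the titer, the mice cannot respond.

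Do the culture results distinguish these possibilities? I don't think so. Nothing says that those cells lacked interferon signaling, and macrophages normally have it. Nor does the model's being standard help, since it is the very defect that lets dengue kill these animals that could hide the drug's effect.

A useful antiviral could therefore give survival no better than vehicle here. I would expect delayed or reduced mortality if its action is independent of interferon, and little or no benefit if it depends on it. I am confident of that distinction, but dependence is only a risk, and I cannot tell from these facts which applies.

Before making survival decisive, I would compare the drug in macrophages from AG129 and matched wild-type mice. If inhibition persists, the study should proceed as planned. If it disappears, the funding decision should rest on a model with functioning interferon responses.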